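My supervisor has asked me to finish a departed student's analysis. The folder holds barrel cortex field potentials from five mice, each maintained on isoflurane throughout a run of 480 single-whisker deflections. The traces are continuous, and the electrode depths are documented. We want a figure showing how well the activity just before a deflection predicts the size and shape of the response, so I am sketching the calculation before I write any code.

A power ratio tracks cortical state only if its numerator covers the frequencies at which states differ. In awake mice those extend to around 20 Hz, which is probably why the familiar 1–5 Hz band undersells prediction there. With awake data I would fit the band, trying upper bounds out to 40 Hz or more.

These animals were on isoflurane throughout, though. They were never moving between quiet and active waking, and anesthetized cortex is where the slow band came from. I'll use 1–5 Hz.

First I'll split each mouse's trials, 70% for fitting and 30% for the final score. From the electrode nearest layer 4, I'll extract 25 ms of response per trial and zero it at onset. Two principal components, learned from the fitting trials, will give me two weights to predict.

Then I need my inputs. Level will be the average voltage across the final 10 ms before the deflection, less the average between 1000 and 200 ms before it. Synchronization will be 1–5 Hz power over 1–50 Hz power in the two seconds leading up to it. I must look at the student's preprocessing, because a zero-phase filter could smear the response into those windows and flatter the result.

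For the model, I'll bin each weight into fifths, have a support vector machine predict the bin from my two inputs, and substitute that bin's mean weight. Combining the components then gives a predicted waveform.

On the reserved trials, I'll sum the squared prediction errors, divide by the summed squared deviations from the mean response, and subtract the result from one. Resampling will supply error bars, and scrambling which response goes with which prestimulus segment should leave no predictive power.

The figure will show one score per mouse, with a legend specifying isoflurane and the 1–5 Hz band.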